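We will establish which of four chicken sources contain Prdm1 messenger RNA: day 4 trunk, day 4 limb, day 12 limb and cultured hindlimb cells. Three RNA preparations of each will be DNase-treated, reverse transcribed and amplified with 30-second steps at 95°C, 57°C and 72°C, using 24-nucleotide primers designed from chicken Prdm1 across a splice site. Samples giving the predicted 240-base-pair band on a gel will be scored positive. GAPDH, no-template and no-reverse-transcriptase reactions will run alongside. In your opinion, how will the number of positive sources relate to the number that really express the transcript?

Let's follow a Prdm1 message from the tissue to the gel. While we dissect or harvest, it sits in a living cell and turns over as usual. Could it vanish during that wait? We would need nearly every copy to be lost, and a few minutes of ordinary handling will hardly do that. Once we lyse the cells in denaturant, transcription and RNase activity stop, so the message is preserved as it was. DNase leaves it intact, reverse transcriptase copies it, and GAPDH tells us whether the preparation suffered gross damage along the way.

Now we are the cDNA in the tube. At 95°C our strands separate, at 57°C the primers find us, and thirty seconds at 72°C is ample to copy 240 bases. Could an unrelated molecule take our place? It would need to bind two chicken-specific 24-base primers well enough at their 3′ ends, facing each other, and at almost exactly the right spacing. Mispriming does happen, but it usually gives smears or bands of other sizes. To change our count, that coincidence would also have to occur in a source lacking Prdm1, which is unlikely.

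What about the gene itself, arriving as contaminating DNA? It has first to survive DNase, and then its intron either interrupts a primer site or makes the product too long. Anything that slipped through would show up without reverse transcriptase, while stray amplicon in the reagents would show up in the no-template tube.

So we should expect the number of positive sources to match the number that really express the transcript, with the usual proviso that a trace amount can fall below detection. Sequencing one band would confirm its identity cheaply, but the plan is sound as it stands. Each positive tells us that the source contains Prdm1 messenger RNA, without specifying how much or in which cells.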